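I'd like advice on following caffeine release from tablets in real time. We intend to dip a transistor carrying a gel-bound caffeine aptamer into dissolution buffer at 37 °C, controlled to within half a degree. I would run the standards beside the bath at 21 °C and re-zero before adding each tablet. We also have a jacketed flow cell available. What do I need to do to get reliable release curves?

Find out first whether your standards apply in the bath. With cortisol aptamers in hydrogel on electrochemical transistors, warming over this range can erase the response or invert it, possibly by refolding the unbound DNA. Caffeine needs its own test, since an inverted response would make release look like a falling concentration. In the cortisol sensors the baseline stays much the same, so a good zero is no reassurance.

1. Prepare dissolution buffer with no caffeine, with a dose midway up the sensor's range, and with one close to saturation. You need the middle dose because affinity also depends on temperature.
2. Read each three times on one device at 21, 36.5, 37 and 37.5 °C.
3. Repeat with a nonbinding strand and subtract its response.
4. Compare the direction and magnitude at both doses.

If everything agrees, use your bench curve. Otherwise, I would try temperature control before replacing the aptamer. Calibrate in the bath if the response there is clear, whether upward or downward. If it is weak, hold the flow cell at a responsive temperature and pass both standards and samples through it.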